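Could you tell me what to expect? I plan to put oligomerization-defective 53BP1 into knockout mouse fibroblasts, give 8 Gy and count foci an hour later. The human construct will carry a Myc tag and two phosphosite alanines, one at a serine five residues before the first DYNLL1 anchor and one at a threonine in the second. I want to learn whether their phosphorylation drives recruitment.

You are changing residues in and beside a partner's docking sites. Such changes can remove a contact along with the modification, and the modification then gets blamed. In one bacterial kinase, phenylalanines meant to imitate unphosphorylated tyrosines act like phosphorylated ones, probably because they break a contact between subunits.

Your vulnerable contact is with DYNLL1, which foci depend on once oligomerization is gone. Expect to lose nearly all foci, but that won't show that phosphorylation drives recruitment.

The serine substitution weakens DYNLL1 binding even though it misses the anchor, probably because the bound strand extends upstream, and the threonine substitution adds to this. Residual binding is no reassurance. Make both single mutants alongside your double, and compare binding and foci with the parent and an anchor-disabled control. Measure binding before and after irradiation, too. When you mutate other sites, leave each anchor, at least five upstream residues and a small downstream margin untouched.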